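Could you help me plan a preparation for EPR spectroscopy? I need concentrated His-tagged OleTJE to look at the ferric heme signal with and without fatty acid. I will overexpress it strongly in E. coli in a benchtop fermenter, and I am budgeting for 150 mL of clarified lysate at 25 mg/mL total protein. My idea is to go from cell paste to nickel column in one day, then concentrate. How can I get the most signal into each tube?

Allow an extra day to incubate the lysate with hemin. E. coli cannot supply enough heme during strong expression, so directly purified OleTJE is only about half loaded, even from supplemented cultures. Concentrating it concentrates the empty protein too. The incubation raises occupancy to about three quarters and gives around 1.5 times as much heme-bound enzyme, presumably by filling unoccupied active sites.

1. Add 0.5 mM δ-aminolevulinic acid and 0.05 mM hemin to the fermenter culture, and co-express ferrochelatase and GroEL/ES.

2. Break the cells in a suitable buffer, such as 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0. Centrifuge, bring the supernatant to 0.1% (v/v) polyethylenimine, and centrifuge again.

3. Measure total protein and weigh out 0.02 mg hemin for each milligram. Your projected 3,750 mg of protein calls for 75 mg of hemin.

4. Add the hemin and incubate for 16 hours. This is the step that matters most. Try making a fresh solution in dilute NaOH, dripping it in, checking the pH again, and stirring in the dark at 4 °C.

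5. Spin down any precipitate and load the Ni-NTA column. Wash with 50 mM imidazole and elute with 250 mM.

6. Exchange by gel filtration into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5. Both columns can help clear surplus hemin, which has an EPR signal of its own.

7. Determine heme by pyridine hemochromagen and protein by Bradford, and take their molar ratio as occupancy. The heme total may include some bound outside the active site, so measure activity per heme before filling tubes.

Expect about a quarter of the enzyme to remain empty. Treating the purified protein again adds no bound heme, so do the one lysate incubation and concentrate that material for EPR.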